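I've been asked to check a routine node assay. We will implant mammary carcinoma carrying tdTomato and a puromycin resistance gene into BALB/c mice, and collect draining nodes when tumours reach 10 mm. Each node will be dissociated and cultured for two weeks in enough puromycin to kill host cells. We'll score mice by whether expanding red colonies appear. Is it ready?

Red signal from a draining node makes me pause, because a protein can leave its maker and be credited to another cell. Stray antibody does this in single-cell secretion assays, landing on particles that hold non-secretors. In these mice, I expect tdTomato on follicular dendritic cells even without metastasis. They lack CD45, so in sections I would need CD21/35 and IgD to exclude them.

But that error requires a readout that borrowed protein can satisfy. Ours demands two weeks of multiplication under selection, which takes an inherited resistance gene. A host cell coated in tdTomato cannot found such a colony, so a positive well means that living tumour cells were in the node. Primary sizes are already matched. I'll approve the plan as written and score the colonies as usual.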